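Imaging fat droplets in yeast is meant to reveal which genes build them. Yet in cells storing only steryl esters, even losing the key protein seipin looks mild at 30 °C. At 37 °C the defect becomes obvious, probably partly because there is more fat to package.

Antifungal testing has a similar blind spot. A compound blocking unsaturated fatty acid synthesis can leave Cryptococcus growing in air but inhibit it at the carbon dioxide level of tissue, possibly through membrane remodelling. In both cases, the standard condition omits what makes a factor count.

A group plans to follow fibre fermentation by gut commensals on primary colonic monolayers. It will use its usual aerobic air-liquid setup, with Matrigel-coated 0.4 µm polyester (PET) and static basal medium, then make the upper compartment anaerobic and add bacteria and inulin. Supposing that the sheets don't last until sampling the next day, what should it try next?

Aerobic culture is this group's cool flask or plate in air. It makes the support seem unimportant, but once oxygen goes and bacteria come, sheets on this membrane can collapse even with harmless strains. Swapping bacteria could discard good candidates while leaving the problem in place.

The analogies can't specify a better support, but one is known, although its mechanism is unproven. Try 8 µm PET with a collagen I film about 5 µm thick. Don't omit the film, or the cells won't reach confluence. Anchor it with plasma, aminosilane and glutaraldehyde treatment, gel 200 µL of neutralised 1 mg/mL collagen per 12 mm mould, and dry at 40 °C for at least five hours. Rinse, coat with Matrigel, and pilot beside standard inserts through the full exposure.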